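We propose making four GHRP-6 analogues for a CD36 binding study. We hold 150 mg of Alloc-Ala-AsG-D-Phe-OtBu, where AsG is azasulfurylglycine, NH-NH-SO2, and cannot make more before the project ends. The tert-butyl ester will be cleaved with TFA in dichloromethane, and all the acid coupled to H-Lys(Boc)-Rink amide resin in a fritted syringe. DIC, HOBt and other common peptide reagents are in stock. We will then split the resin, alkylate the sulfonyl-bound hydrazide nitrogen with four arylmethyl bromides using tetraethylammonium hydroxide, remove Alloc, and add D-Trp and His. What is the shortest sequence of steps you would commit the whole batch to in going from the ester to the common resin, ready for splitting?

With only about 0.3 millimoles available, I have to consider what each step could consume irreversibly. TFA should leave Alloc and the sulfamide intact, and there is no tryptophan yet to catch tert-butyl cations. Residual TFA could tie up or cap the resin amine, but ordinary coevaporation handles that.

DIC and HOBt will activate the carboxyl toward any nucleophile, including those within the fragment. The usual oxazolone epimerization is of little concern, because the D-Phe nitrogen carries sulfonyl instead of acyl. But the hydrazide NH being saved for alkylation is acidic and reactive. Counting from that nitrogen through sulfur, the D-Phe nitrogen, the alpha carbon and the carbonyl gives five atoms. Closure would produce a sulfahydantoin, competing with an amine that must be reached inside a bead. I couldn't rely on that ring reopening productively.

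Omitting base would slow cyclization, but wouldn't remove its intramolecular advantage, and I have no spare fragment for recoupling. Alkylating first would block it, at the cost of the common resin. Temporary protection preserves that plan. Boc would leave with the ester, and a second Alloc would not be distinguishable from the first. Fmoc survives TFA and base-free coupling, then comes off with piperidine while Alloc, Lys(Boc) and the linker remain. The acidity that directs alkylation should also favour protection at that nitrogen, though the selectivity isn't guaranteed. Any capping belongs before its release.

I would Fmoc-protect the sulfonyl-bound hydrazide nitrogen, cleave the ester with TFA and coevaporate, couple with DIC/HOBt without base, cap leftover amines, then remove Fmoc with piperidine and wash. Confirm the protection site by NMR on a few milligrams before converting the rest. Cyclization is an unproven risk, but I am fairly confident it justifies the extra steps with irreplaceable material.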